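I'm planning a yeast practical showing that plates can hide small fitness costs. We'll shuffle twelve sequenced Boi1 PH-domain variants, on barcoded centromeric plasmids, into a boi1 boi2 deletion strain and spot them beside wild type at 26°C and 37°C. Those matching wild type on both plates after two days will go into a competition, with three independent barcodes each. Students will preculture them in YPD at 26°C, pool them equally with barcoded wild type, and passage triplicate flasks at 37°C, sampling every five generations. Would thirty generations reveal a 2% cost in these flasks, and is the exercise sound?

Thirty generations should be enough. A cost of 2% per generation leaves a variant at about 55% of its starting ratio to wild type. If you mean a 2% slower growth rate over thirty doublings, the figure is about 66%. Either change is well above counting noise with a few thousand reads per barcode, and seven time points in triplicate flasks should give a convincing slope.

Plasmid loss in YPD is the obvious worry, but in a background where the double deletion requires this shuffle, the plasmid supplies an essential function. Cells that lose it stop contributing, and wild type bears that small loss too. A suppressor or a change in plasmid copy number could flatter an individual clone, but three independently barcoded lines should expose that as disagreement. Drift should be negligible, since a 32-fold dilution of an ordinary flask culture transfers a very large population.

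The move from 26°C to 37°C could cause a brief lag or a delayed defect, which an endpoint alone would confuse with a steady cost. Your sampling would show either as a bend in the trajectory. Severely temperature-sensitive variants will already have been removed by the 37°C plate, whereas a 2% deficit amounts to only about half a doubling over two days and is easily hidden in a spot. What I can't predict is whether any of your variants has a cost in that range.

The exercise is sound, and I would run it as planned. Have students plot the natural log of each variant's ratio to wild type against generations, take the slope as its fitness difference in these flasks, and set that beside the photograph of its apparently normal spot.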